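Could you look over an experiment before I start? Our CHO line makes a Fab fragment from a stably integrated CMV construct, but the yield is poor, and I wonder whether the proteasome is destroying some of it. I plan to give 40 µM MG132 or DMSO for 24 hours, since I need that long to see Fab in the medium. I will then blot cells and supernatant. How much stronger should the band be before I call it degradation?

Your band could become severalfold weaker in both samples. Long, high-dose MG132 can deplete a transgene's mRNA even under CMV. Steady-state cellular protein is roughly translation rate × mRNA / (degradation rate + secretion rate), so for a secreted Fab, lost message can easily outweigh blocked degradation. Evidence for this reversal is narrow, and CMV expression rises in some cells, so measure yours.

First, concentrate the medium so that you can shorten exposure. Pilot 1–10 µM for 2–8 hours against matched DMSO, and take the mildest condition that accumulates polyubiquitin while preserving viability and Fab transcripts.

Most importantly, run RT-qPCR for both chains in every condition you blot. Use DNase, controls without reverse transcriptase, and reference genes that stay stable at equal RNA input. Calculate fold change as 2^(−ΔΔCt), and compare it with Fab in lysate, medium and insoluble pellet.

More protein with unchanged mRNA points toward stabilization. If both fall, the blot cannot answer your question. Run a short chase, and look for slower loss with both MG132 and epoxomicin in viable cells.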